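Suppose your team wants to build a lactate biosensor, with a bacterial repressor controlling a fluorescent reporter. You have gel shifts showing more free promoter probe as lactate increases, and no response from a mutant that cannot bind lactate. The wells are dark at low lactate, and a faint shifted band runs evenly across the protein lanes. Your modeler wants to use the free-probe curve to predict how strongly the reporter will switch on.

Look at those dark wells above an unchanging complex. Lactate may simply be preventing precipitation, in which case your model would turn solubility into imaginary induction. The mutant cannot help, because either mechanism needs lactate bound.

Before modeling, express free probe, complex, wells, and smear as fractions of the DNA-only lane, and track what is missing. Then find conditions where little pellets, spin, and measure solution Kd without ligand, with saturating lactate, and with a nonbinding analogue. Give your modeler an affinity change only if it clearly exceeds replicate uncertainty and the analogue's effect.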